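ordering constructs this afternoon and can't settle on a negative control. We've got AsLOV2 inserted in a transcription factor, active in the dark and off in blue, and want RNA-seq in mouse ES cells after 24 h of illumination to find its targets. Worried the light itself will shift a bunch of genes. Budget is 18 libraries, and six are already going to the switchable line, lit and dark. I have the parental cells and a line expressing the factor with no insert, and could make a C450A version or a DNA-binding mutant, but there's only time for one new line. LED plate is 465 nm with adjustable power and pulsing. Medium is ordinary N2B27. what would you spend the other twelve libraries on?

I'd spend six on your no-insert line and six on a DNA-binding mutant of the switchable construct, each lit and dark in triplicate.

1. The no-insert line shows what light does while the factor stays active. It's your main control, so check that its expression is comparable to the switchable line's.
2. The DNA-binding mutant shows what light does without the factor binding its targets, including any effects of exciting the LOV domain. Comparing it with the switchable line in the dark also tells you which genes need DNA binding.

Use parental cells for that second set if there's no well-characterised binding mutation, or if the factor dimerises and the mutant could be dominant negative. I'd skip C450A. It can't form the normal adduct, but cysteine-free LOV domains can still signal through flavin photoreduction, so it may not stay inert for 24 hours.

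You're right to worry about the light, particularly as riboflavin in N2B27 generates reactive oxygen species under blue illumination. Before making libraries:

1. Find the lowest dose that switches the factor, using a reporter or qPCR of a likely target. Try 0.1, 0.3 and 1 mW/cm² at 5 seconds on and 25 off, since wild-type AsLOV2 recovers in about a minute.
2. Check Hmox1, Nqo1, Nanog and viability in lit parental cells. If they shift, lower the dose or try reduced-riboflavin medium for every group.
3. Measure the temperature in lit wells, aiming to stay within about 0.5 °C of dark ones.

Run the replicates on separate days with all six conditions in each, harvest under red light, and aim for 25 to 30 million reads per library. Call targets from the line-by-light interaction in DESeq2, keeping genes that respond more in the switchable line than in either control. Some will be indirect by 24 hours, so bank RNA at 2 to 4 hours too and use qPCR to see which move first.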